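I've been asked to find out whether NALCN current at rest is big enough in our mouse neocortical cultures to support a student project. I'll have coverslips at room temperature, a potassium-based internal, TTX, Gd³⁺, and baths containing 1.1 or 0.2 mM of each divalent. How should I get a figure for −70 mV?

The signal comes from subtraction, so it sums everything that lowering divalents changes and Gd³⁺ blocks. In these neurons, that sum reverses near −60 mV. Outward current may be cancelling NALCN, but whatever the cause, a tiny resting signal can't justify dropping the project.

With 1 µM TTX throughout, I'll deliver 50 ms pulses spanning −100 to −50 mV and average each one's last 5 ms. My D(V) will be the change on lowering divalents, less the corresponding change in 10 µM Gd³⁺. If it crosses zero far below 0 mV, I'll estimate the resting current as 0.7 × D(−100), following the driving forces.

That treats the −100 mV current as entirely NALCN, with unchanging conductance. Extra inward current would put me too high, and conductance lost on hyperpolarization would put me too low. Unless D(V)/V flattens and inward current holds steady at the most negative pulses, the size stays unresolved.

I'll present both the net and scaled values from cells with stable seals, and request a knockdown before we judge the project.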